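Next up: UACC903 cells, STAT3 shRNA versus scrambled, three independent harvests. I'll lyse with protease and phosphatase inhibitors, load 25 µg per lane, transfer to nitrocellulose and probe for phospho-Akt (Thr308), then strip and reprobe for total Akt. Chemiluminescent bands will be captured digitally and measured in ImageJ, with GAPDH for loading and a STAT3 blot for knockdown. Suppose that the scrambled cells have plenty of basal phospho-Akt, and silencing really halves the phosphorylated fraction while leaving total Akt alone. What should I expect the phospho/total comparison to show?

Expect the phospho/total Akt ratio in the STAT3 shRNA cells to be about half that of the scrambled cells. With scrambled set to 1 on each blot, the knockdown should average near 0.5, with some scatter among the three harvests.

The Thr308 band reports phosphorylated Akt, and the reprobe reports the whole pool. Halving the first while leaving the second unchanged halves the ratio. Since both readings come from the same lane, differences in loading and transfer largely cancel. Strong basal phosphorylation means that a halved band should still sit well above background, and the inhibitors preserve the difference during lysis.

Could stripping distort the comparison? It removes some protein, but both groups share the membrane and should lose a similar proportion, which cancels when you normalise to scrambled. Leftover phospho antibody would add slightly more to the scrambled total band and shrink the apparent effect. After an ordinary strip, however, that residue is small beside a fresh total Akt signal and would not hide a twofold change.

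Measured from unsaturated exposures, the blots should therefore show a visibly weaker phospho-Akt band, similar total Akt and GAPDH bands, and reduced STAT3. There is no need to divide the ratio by GAPDH again. Plot the three normalised values with their mean, and describe the result as a roughly 50% reduction in relative Thr308 phosphorylation with no change in Akt abundance.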